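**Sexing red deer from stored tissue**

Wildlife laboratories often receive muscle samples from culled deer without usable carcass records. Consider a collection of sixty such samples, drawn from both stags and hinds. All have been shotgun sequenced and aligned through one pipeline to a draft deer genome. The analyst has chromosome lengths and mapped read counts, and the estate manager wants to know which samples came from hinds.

Let the collection set its own thresholds. With an imperfect reference, relative X coverage can fall below theory in both sexes, however deep the sequencing. In sheep on Oar_v4.0, females run about a quarter low and miss the human cutoff of 0.80. Deer need their own calibration.

Divide X reads per base by each autosome's reads per base, average the ratios, and plot these averages. If two clusters appear, the upper about twice the lower, read the upper as female. Place two cutoffs in the gap, and assign only animals whose 95% confidence intervals lie above the higher or below the lower.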